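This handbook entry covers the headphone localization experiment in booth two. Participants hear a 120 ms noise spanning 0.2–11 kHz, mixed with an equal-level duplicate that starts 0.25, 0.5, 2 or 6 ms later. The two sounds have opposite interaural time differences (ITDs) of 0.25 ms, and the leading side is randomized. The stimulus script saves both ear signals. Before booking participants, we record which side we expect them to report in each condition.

1. Plot each ear's gain across the full bandwidth. With frequency f in hertz, and delay D and ITD magnitude T in seconds, use 2|cos(πf(D+T))| on the leading side and 2|cos(πf(D−T))| on the lagging side. Inspecting only 500–750 Hz misleads, because at 0.5 ms that region strongly favors the lag although people mostly hear the lead.

2. Assign sides according to whether the level differences agree. This is the decisive step. At 0.25 ms, D equals T and the lag-side ear is never weaker, so enter "lag." At the other delays, the differences alternate and appear to exert little net pull, so enter "lead."

3. Pass each ear's summed signal through gammatone filters covering 0.2–1.5 kHz. This exposes the deep envelope fluctuations that the cochlea produces.

4. Take Hilbert envelopes and phases, and divide the interaural phase difference by 2πf. Although long-term phase is neutral, these momentary ITDs tend toward the lead during rises and the lag during falls.

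5. Convert each envelope's derivative to a z-score using its mean and standard deviation during the overlap, separately by band and ear. Compute 1/(1+exp(−z)) and multiply the ears' weights, so that shared rises count most.

6. Build weighted ITD histograms over the whole stimulus, averaging across bands and about 100 tokens for stability. Their shift and skew give the bias. The model is plausible but unproven, and angles require calibration.

7. Confirm that the unweighted overlap histogram centers near zero and that weighting does not shift it for independent noises. Otherwise, suspect the code.

8. Schedule independent-noise trials too, because subtracting their responses from duplicate-noise responses estimates the overlap's contribution. Expect it to grow with duration and vanish by delays of roughly 16 ms.

9. Offer a two-image response, since splitting becomes common beyond about 4 ms.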